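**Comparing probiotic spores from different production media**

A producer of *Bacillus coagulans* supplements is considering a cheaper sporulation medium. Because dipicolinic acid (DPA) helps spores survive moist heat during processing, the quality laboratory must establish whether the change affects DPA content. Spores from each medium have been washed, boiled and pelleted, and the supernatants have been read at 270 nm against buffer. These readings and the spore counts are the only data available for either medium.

Give every batch its own unboiled control. A buffer blank corrects for the buffer and cuvette, but proteins, nucleotides and other material from the spores also absorb at 270 nm. Spores with almost no DPA can give a high reading before they are even heated, so matching boiled values cannot establish matching contents. Repeating the reading simply repeats the bias.

1. Prepare about three independent batches in each medium. Count the spores, because DPA loss can change the number per OD600 unit.
2. From each batch, take two 1 ml aliquots of about 2 × 10^7 spores each. Boil one for an hour while the other stays at 37°C, then pellet both.
3. Read the supernatants and report both values alongside ΔA270 = boiled − unboiled.
4. Confirm by terbium fluorescence. Mix 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. After 15 minutes, excite at 270 nm and read at 545 nm, subtracting the terbium-free signal.
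5. Convert to concentrations using DPA standards in the same buffer, since phosphate can suppress fluorescence. Within the linear range, DPA per spore = (boiled − unboiled concentration) × extract volume / spore count.
6. Spike some extract with known DPA. If it is recovered, trust fluorescence wherever the assays disagree.

High unboiled absorbance that barely rises on boiling suggests interfering material. If the unboiled sample also gives a substantial terbium signal, suspect leakage or premature germination. Check wet-heat survival too before declaring the batches equivalent.

This background is known from DPA-less *Clostridium difficile* mutants. Its source and its frequency in other species are unknown, so the controls must show whether it affects this product. Once the strain and each production method have been validated against terbium, A270 can serve for routine checks.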